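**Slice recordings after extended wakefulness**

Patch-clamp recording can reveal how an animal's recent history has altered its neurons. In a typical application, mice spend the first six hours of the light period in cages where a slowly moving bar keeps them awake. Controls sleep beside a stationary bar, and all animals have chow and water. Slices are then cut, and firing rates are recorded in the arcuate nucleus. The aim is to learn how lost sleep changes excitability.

Establish the animals' energy state before interpreting any firing rate. Weigh each mouse at slicing time on two baseline days, and subtract that mean from its weight after treatment. Measure intake in both groups, correcting for spillage.

Arcuate neurons respond to hunger, and mice kept awake for these hours can lose about 5% of their weight with chow in reach. A stationary bar does not control for that. Findings vary among laboratories, with intake ranging from unchanged to more than doubled, and the limited weight evidence concerns gentle handling, so check your own apparatus.

Where weight drops, pair-feeding cannot suffice, because equal meals can leave unequal deficits. Add mice that fast but may sleep, adjusting the restriction to match the loss and recording their sleep. Alternatively, supplement deprived mice until weight holds, with sleeping controls on the same diet. Where intake climbs, match rations or remove everyone's food, and keep weighing, since a deficit can survive extra eating.

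Cut all slices at one circadian time, without refeeding. Firing changes that fasting reproduces may be metabolic.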